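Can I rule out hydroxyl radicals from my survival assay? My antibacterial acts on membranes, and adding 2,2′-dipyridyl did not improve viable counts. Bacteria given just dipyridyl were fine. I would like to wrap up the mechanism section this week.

Not yet. Dipyridyl that does nothing to survival alone can amplify radical signal, DNA damage and killing during co-treatment. Reports vary by compound, so check yours. Run solvent and antibacterial with 0, 250 and 500 µM chelator in biological triplicate, measuring counts and hydroxyphenyl fluorescein fluorescence against no-dye controls. Failed rescue argues against radicals only if the co-treated signal drops to baseline. Then compare killing in air and anaerobically, without chelator. Equal killing means reactive oxygen is not required. Until then, report the question as open because suppression was unverified.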